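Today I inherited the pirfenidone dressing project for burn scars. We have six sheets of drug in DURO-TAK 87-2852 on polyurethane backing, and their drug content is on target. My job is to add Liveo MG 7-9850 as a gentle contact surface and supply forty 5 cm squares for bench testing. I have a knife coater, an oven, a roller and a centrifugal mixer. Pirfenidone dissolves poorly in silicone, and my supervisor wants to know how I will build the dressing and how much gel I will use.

The decision that matters most is where the gel cures, and it needs to cure on the matrix. Making a separate silicone sheet appeals to me because it keeps inhibitors away from the platinum. However, precured gel seems to let go of acrylic much as it lets go of skin, so it can stay behind when the dressing comes off. That evidence is only qualitative, but I can check it by peeling a laminated offcut.

Curing in place makes drying critical. I'll inspect the sheets for evenness, give them an hour at 80 °C and confirm that less than 1% solvent remains. Once cool, they get fixed flat to paper with the drug side up.

I'll spin equal parts of A and B in the mixer, which leaves me about half an hour at 25 °C to draw the liquid down. The knife must overhang both edges of the matrix.

How much should I apply? Poor solubility tempts me to go thin, but 10 mg/cm² sits on the edge of poor cure and delamination. I'll aim for 18, within the suggested 15–20. I expect little release penalty between 10 and 20, though support for that is slim and I should run my own replicates.

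I'll try a 550 µm gap on one strip and cure it at 100 °C for 10 minutes, although 80 °C for 20 minutes would also do. Then I'll weigh matching punches and adjust the gap using this formula: silicone area weight = (coated mass − uncoated mass) / punch area. The cured strip gets a low-density polyethylene liner rolled on before cutting, with no need for fluorosilicone.

Before coating the rest, I'll stick pieces to a test plate and pull them off. If gel smears or stays behind, I'll revisit solvent, coat weight and oven conditions. Content and release assays come last. Use on patients would still need validated sterilization and safety testing.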